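A detector can't tell who made the light in its channel. That links two things I've been reading.

In flow cytometry, the drug trans-Ned 19 shines into the channel used for green fluorescent protein. Treated cells with no reporter cross a threshold set on untreated ones, giving a convincing but false dose response.

In silk gels containing tissue matrix, fluorescence should climb as crosslinks form. But the matrix's own emission sinks once the reagents go in, possibly from oxidation, and conceals part of that climb.

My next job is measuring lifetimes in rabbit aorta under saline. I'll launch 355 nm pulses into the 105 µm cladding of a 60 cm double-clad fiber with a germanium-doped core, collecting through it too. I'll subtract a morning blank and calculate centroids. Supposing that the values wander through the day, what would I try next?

I'd be exciting something besides my sample, and trusting its contribution to stay put. Whatever a blank misses gets booked as signal. My fiber adds light as the drug does, and if its glow drifts, my blank goes stale like the gel's baseline. Undersubtraction would shorten lifetimes, and oversubtraction would lengthen them.

I have an option that those assays lack, because this fiber fluoresces mostly at its launch end. That burst precedes the tissue pulse by one round trip, only 6 ns at present. I'd fit about 1.6 m to make it 16 ns, start a gate in the trough, and keep five to seven lifetimes. Saline should then be flat inside the gate, morning and evening.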